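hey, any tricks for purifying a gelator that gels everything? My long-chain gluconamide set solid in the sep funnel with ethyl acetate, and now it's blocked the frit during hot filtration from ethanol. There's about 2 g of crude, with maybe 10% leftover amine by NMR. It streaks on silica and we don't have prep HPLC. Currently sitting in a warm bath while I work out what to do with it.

I'd stop dissolving it and wash it as a solid, since it generally has to dissolve before it can gel. Strip off the ethanol, dry it well and grind it finely. Stir the powder with about 40 mL of room-temperature ether or MTBE for 20 minutes, let it settle, decant and repeat twice. The fatty amine should dissolve while the gluconamide stays behind. Try 50 mg first, and switch to heptane if it swells. Centrifuging the heptane slurry in compatible capped tubes avoids the frit altogether.

If the amine won't budge, it is probably there as a salt, either the gluconate or the carbamate from standing in air. Slurry the powder briefly in cold 0.1 M HCl, spin it down, then wash with water until neutral and finish with a little cold ethanol or acetone. Keep the acid cold and quick to limit hydrolysis. With C16 or C18 chains, the hydrochloride is poorly soluble in water, so cold methanol washes are the better bet.

The fallback is scavenging with a sulfonic acid resin such as Amberlyst 15. Dissolve the crude at about 1% in warm methanol or ethanol, stir with 1 to 2 g of prewashed resin for 15 to 30 minutes, and decant from the beads while warm. Don't leave it cooking, as acid in alcohol can cleave the amide. Follow the amine with a ninhydrin spot test against your crude, then confirm by NMR in DMSO-d6.

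For now, recover what's in the frit by standing it in hot ethanol, and add that to the rest before evaporating. Use a big flask, because gels bump badly. If there is insoluble dirt that really needs filtering out, dilute well and run it by gravity through glass wool in a preheated funnel. Suction boils off hot ethanol and chills the frit, which is probably why yours blocked. Next time, a slight excess of gluconolactone, if that's your route, leaves you an impurity that washes out with water.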